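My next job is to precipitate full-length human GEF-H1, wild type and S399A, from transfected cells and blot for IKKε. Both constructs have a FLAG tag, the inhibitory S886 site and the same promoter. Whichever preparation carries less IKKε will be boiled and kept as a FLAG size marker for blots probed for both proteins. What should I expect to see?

This is another single mutation followed by a lost signal, where an unintended effect can pass for the intended one. Deleting noncoding DNA, similarly, can remove transcription stops and possibly alter a neighbouring gene that it never normally regulated. Indeed, S399A sheds IKKε indirectly, by increasing S886 phosphorylation. To ask whether serine 399 is necessary, I would need S886A pairs and a phosphorylation blot.

That error only arises when I assign a reason for the loss, though, and choosing a boiled marker requires none. IKKε is equally absent from the tube whichever way it was lost. I expect a band with wild type and little or none with S399A. I'll run just those two, compare IKKε per unit of bait, and keep the cleaner preparation.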